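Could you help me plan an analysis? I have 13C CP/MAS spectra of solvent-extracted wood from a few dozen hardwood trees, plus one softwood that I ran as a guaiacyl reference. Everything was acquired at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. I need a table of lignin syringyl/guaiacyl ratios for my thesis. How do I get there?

Syringyl (S) and guaiacyl (G) units each contribute two carbons to the same crowded region, S near 153 ppm and G near 148.5 and 146.5 ppm. Once you separate those areas, S/G is simply A(153)/[A(148.5) + A(146.5)].

Don't separate them by subtracting your softwood. Its own 153 ppm shoulder probably takes real S away, leaving ratios bunched together at about half size, though in roughly the right order. Constrained fitting agrees much better with HSQC and pyrolysis mass spectrometry.

First, model a typical spectrum with those three peaks and any that overlap them, using 90% Gaussian pseudo-Voigt lines. Let the centers move only about 0.1 ppm, and adjust widths and shapes slightly. Next, and most importantly, freeze everything except amplitudes and fit all your trees. Do this about seven times, stepping the initial Gaussian share down to 10%. Tabulate means and standard deviations, remembering that the spread reflects fitting sensitivity rather than accuracy.

Finally, send a few samples for HSQC, because labs have had mixed success with this.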